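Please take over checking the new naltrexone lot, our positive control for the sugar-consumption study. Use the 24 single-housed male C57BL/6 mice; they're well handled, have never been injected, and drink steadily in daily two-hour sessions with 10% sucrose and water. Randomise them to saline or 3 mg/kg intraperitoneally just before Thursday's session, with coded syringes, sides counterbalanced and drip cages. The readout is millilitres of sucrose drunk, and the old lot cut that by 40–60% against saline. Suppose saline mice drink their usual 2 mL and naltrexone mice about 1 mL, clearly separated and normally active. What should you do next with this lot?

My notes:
A fall from 2 mL to about 1 mL is 50%, in the middle of what the old lot gave. Before signing it off, I want to be sure that the missing millilitre belongs to the drug. These mice have never had a needle, and a first injection just before drinking could suppress intake or recruit endogenous opioids. But the randomised saline group had the same first injection and drank its usual amount, so there's no sign of a disturbance large enough to distort the comparison. Habituating them and repeating would buy very little.

Could they be drinking less because they're sedated or ill? Normal activity argues against gross impairment, though it can't exclude mild malaise. That possibility also applied to the old lot, and I'm checking whether this one reproduces an established effect. I don't need to settle whether naltrexone acts through palatability, thirst or aversion. As for the measurement, a millilitre is a substantial difference, the groups separate clearly, and coding, counterbalanced sides and drip cages cover the plausible biases.

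The point that deserves longest is the dose. At 3 mg/kg, opioid receptor blockade is probably near its ceiling, so a somewhat weak lot could still halve intake. I therefore can't claim equal potency milligram for milligram. Does that matter here? Its job is to give a dependable reduction at this dose in this assay, which is exactly what I'd have observed. Sitting on the plateau actually helps a positive control, because small differences in content or dosing barely change the response. A dilution series would answer a question the sugar study isn't asking, and a fresh comparison with the old lot adds little when the concurrent saline group and the effect size both match expectations.

I'll accept the lot, record its number with Thursday's results, and put it into use as the positive control at 3 mg/kg. I'm quite sure it is fit for that purpose, and no further testing is needed.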